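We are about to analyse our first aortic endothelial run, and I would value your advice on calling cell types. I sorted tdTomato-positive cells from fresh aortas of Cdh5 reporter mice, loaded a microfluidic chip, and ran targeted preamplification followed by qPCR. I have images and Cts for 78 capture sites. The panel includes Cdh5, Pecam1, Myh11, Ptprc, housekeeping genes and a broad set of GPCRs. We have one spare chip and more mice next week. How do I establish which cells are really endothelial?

Spend the spare chip on aortic smooth muscle, prepared and assayed the same way. You need to know what full Myh11 expression looks like in your hands. Your endothelial cells may all show a small amount after preamplification, in which case the customary Myh11-negative requirement would throw away the run. You cannot simply trust the sort either, as something like one sorted cell in ten, or more, can be a contaminant.

While you wait, confirm that the assays span introns, because chip lysates can retain genomic DNA. Make sure the panel contains Gpr116 (Adgrf5), Eltd1 (Adgrl4), Lgr6 and Mrgprf. Go through the images and keep sites holding exactly one cell that expresses Gapdh and Hprt. Transform the readings as 2^(LoD − Ct), normally with a detection limit of 24, entering zero where nothing was detected.

Once the reference is ready, draw both Myh11 distributions on one axis. Candidates sitting among the muscle cells are probably contaminants or doublets. If the rest are mostly negative, ordinary exclusion is fine. If they are nearly all faintly positive, find each population's median Ct and draw a line halfway between, checking that it passes through a clear gap. Accept Cdh5-positive cells on the high-Ct side, along with those lacking Myh11. Set aside any overlap as uncertain.

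Next, test those calls against the four extra genes. Accepted cells should mostly express Gpr116 and Eltd1, while Lgr6 and Mrgprf should be largely confined to your muscle reference. Suspect a doublet when both pairs are strong. Remove cells with any Ptprc, assuming it appears only occasionally.

Before reporting, record how many cells each criterion cost you, redo the analysis with the line displaced by one or two cycles, and question any GPCR that increases with Myh11. Support for this aortic background is still slight, and it may be either transcription or stray RNA, so let your own plot govern the decision.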